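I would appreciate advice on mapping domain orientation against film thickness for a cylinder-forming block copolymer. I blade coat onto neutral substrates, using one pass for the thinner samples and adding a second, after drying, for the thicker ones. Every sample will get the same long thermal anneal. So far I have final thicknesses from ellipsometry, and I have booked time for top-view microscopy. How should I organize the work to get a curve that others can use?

Make separate curves for one and two passes. In your present design, thickness and coat count change together, so an effect of either would look like a thickness effect. A dried coat can survive recoating, and each layer seems to microphase-separate before the two merge. Since domains impede diffusion, even long heating may preserve that early choice.

First, add an ellipsometry reading between passes. Tune solvent, concentration and speed until the thicknesses roughly add, which indicates that the lower coat remains. For PS-b-PMMA, begin with 1–3 wt% in toluene, 15–35 mm/s and a gap of about 50 µm.

Second, and most importantly, predict each stack from annealed films as thin as its individual coats. Where those give upright cylinders, provisionally expect the layers to align and connect into continuous columns. Verify this for your polymer, since an internal boundary is a different kind of surface, and stacking sometimes makes cylinders lie flat.

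Third, if any stack contains two different polymers, record which is underneath and try the reverse. Each should adopt its own morphology before mixing produces hybrids. Pre-anneal the bottom one for stronger templating.

Fourth, give every stack a one-pass partner of equal thickness and overall composition. Cool pieces of both rapidly below the glass transition after around 5, 60, 300 and 1200 seconds of annealing. If they converge, the difference was temporary. If they stay apart, suspect a trapped structure.

Fifth, supplement the top views with fractured edges. With a PMMA block, metal oxide infiltration followed by polymer removal shows whether domains connect. Judge by orientation, because the seam can vanish while its influence remains.

Support for this picture is qualitative and limited to one or two coats of PS-b-PMMA totaling about 75–200 nm. Your paired samples will show whether it holds for your material.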